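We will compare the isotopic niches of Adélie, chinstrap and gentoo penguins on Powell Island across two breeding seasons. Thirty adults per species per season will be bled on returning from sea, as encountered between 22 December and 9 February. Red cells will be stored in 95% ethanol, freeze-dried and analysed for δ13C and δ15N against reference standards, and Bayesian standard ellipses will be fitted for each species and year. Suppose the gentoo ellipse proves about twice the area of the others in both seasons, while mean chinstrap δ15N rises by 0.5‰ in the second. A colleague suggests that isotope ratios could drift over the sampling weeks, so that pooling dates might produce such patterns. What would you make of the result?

I first need to know how fast red cells can change. Their isotopic half-life in birds this size is roughly a few weeks, so they smooth over individual foraging trips and brief changes in prey. A sustained change could still register across seven weeks, though it would be damped.

Could that double an ellipse? Area scales with the product of the two axis standard deviations, so drift along one axis must quadruple its variance. If I assume a rough standard deviation of 0.3‰ and evenly spread sampling, I need a steady drift of about 1.8‰ in gentoo red cells, and more in their diet. It would also have to recur in both seasons while largely sparing two neighbouring species that share their krill. A drift of a few tenths per mil seems more plausible, and would add little area.

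For the chinstraps, drift creates a difference between years mainly if the sampling dates differ. Even at a generous 0.1‰ per week, the mean dates would have to be five weeks apart within a seven-week window. Sampling birds as encountered could produce some imbalance, but hardly that much. Plotting values against the recorded dates would show my colleague how much it contributes.

I would be more careful about what causes the rise. A change of 0.5‰ is a small fraction of a trophic step, and could come from slightly more fish or from a higher δ15N in the krill themselves. Separating those would take prey samples from each year.

I would accept both patterns as real. Gentoos have a consistently broader isotopic niche, most likely because individuals differ more in prey or foraging habitat, and chinstraps show a modest shift between years that need not mean a change in diet. Pooling dates is unlikely to have produced either.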